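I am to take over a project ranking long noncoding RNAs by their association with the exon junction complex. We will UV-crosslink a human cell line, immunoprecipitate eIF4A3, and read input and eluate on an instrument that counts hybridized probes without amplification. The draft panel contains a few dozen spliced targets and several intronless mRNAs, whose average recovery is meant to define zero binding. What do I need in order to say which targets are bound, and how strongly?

The zero on this scale is made entirely of intronless mRNAs, and that catches my eye. In human cells that class crosslinks to eIF4A3 less than spliced RNA does, but more than controls. Swapping histone messages for non-histone ones is no escape, because both groups do it. Nor does counting probes change a ratio. If my baseline were enriched fourfold, a target enriched fourfold would look unbound. The ranking would survive a shared divisor, but my calls at the weak end would not.

Laboratories disagree in what they see here, and individual intronless transcripts can read as negative, so I need the answer for this panel.

First, I will prepare three biological replicates. From each I will save an input, then split the remaining lysate equally between anti-eIF4A3 and an irrelevant antibody, matching antibody mass, beads and washes.

Second, I will count the whole panel in all three fractions, correcting for dilution and the portion loaded. Percent input is 100 × f × eluate counts ÷ input counts, with f the input volume over the lysate volume in one pull-down.

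Third, I will divide specific by control recovery for each probe and record all three numbers. Control counts may be too sparse to quantify. In that case I will use the quantification limit and write the enrichment as "at least" that value.

Fourth, I will calculate the targets against the intronless baseline too, to see which calls move. For any baseline RNA above its control, I will deplete eIF4A3 and look for a drop in recovery, since an irrelevant antibody cannot expose off-target capture by mine.

An intronless probe stays in the baseline only if it matches its control. If those probes run high, I will begin by judging each target against its own control counts. I am adding the second pull-down before we book the instrument.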